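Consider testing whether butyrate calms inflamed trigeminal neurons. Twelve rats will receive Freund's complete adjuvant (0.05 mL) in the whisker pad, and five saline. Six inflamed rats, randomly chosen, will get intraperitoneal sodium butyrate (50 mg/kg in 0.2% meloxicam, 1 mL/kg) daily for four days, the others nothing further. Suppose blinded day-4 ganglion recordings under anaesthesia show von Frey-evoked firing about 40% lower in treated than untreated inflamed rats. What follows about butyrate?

Nothing can be concluded about butyrate itself. The result shows that injections of butyrate plus meloxicam lowered evoked firing compared with no treatment, and meloxicam could account for the whole difference.

A 0.2% solution contains 2 mg/mL, so at 1 mL/kg each treated rat receives 2 mg/kg of meloxicam daily. That is a full analgesic and anti-inflammatory dose for a rat, where roughly 1 to 2 mg/kg is usual. Meloxicam inhibits cyclooxygenase and reduces the prostaglandins that sensitize sensory endings in adjuvant-inflamed tissue. Four days of it would be expected to reduce mechanically evoked firing, which is the very effect being credited to butyrate, and a fall of 40% is plausible from that alone.

The untreated inflamed rats received no meloxicam, so the comparison does not cancel its effect. They also missed the daily handling and injections, although that is a much smaller difference. Randomization and blinding protect against biased allocation and measurement, but cannot separate two drugs given in one syringe. The five saline rats show how far inflammation raises firing, without showing which drug lowered it.

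Sodium butyrate dissolves readily in water, so the simplest repair is to give it in saline and inject the inflamed controls with saline on the same schedule. If meloxicam is required for welfare, give both groups the same dose, recognizing that the experiment then asks whether butyrate adds anything to it. Four inflamed groups, receiving saline, butyrate, meloxicam or both, would answer both questions. In each case, treat the rat as the experimental unit, however many neurons are recorded.

Butyrate may well calm these neurons, but the evidence for that would be lower firing than in rats given an otherwise identical injection.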